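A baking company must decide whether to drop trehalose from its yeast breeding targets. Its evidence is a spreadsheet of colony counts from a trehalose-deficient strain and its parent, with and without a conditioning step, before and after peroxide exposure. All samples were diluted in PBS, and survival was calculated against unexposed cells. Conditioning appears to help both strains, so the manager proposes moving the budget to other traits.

What must be settled before moving the money?

The company must learn whether dilution killed cells. PBS harms trehalose-deficient Candida, apparently hypoosmotically, although that doesn't establish harm in this strain.

Why don't the unexposed controls settle it?

Reported survival is true survival multiplied by the ratio of exposed to unexposed dilution recovery. Conditioning could raise that ratio and imitate a benefit.

What should the company do?

It should plate every group after 20 minutes in PBS, medium or 1 M sorbitol, compare counts with medium, and remeasure protection in a harmless diluent before deciding.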